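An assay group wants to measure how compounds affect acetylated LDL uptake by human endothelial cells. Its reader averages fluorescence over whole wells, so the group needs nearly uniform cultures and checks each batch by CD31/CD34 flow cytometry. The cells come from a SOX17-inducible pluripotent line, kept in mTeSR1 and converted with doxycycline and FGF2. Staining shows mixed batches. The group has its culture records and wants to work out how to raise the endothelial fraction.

Begin with what the cytometer reports: purity equals CD31+CD34+ cells divided by all live single cells. That fraction reflects both the signals supplied and the responsiveness of the cells receiving them.

Next, consider the signals. Once doxycycline is at least 500 ng/mL for four to five days, cells are replated on day 2, and FGF2 is at 25–50 ng/mL from then on, more FGF2 adds little.

That leaves the starting cells, whose responsiveness depends partly on their growth medium. Since every batch came from mTeSR1, the records cannot reveal this dependence. Prior growth in albumin-free E8 can be worth roughly 30 percentage points, for reasons still unknown.

It follows that the group should move cells into E8 for several passages, starting with three, and only then induce. To check the benefit, convert an mTeSR1 culture identically, harvest both on the same day, and calculate gain = E8 purity − mTeSR1 purity. Repeat this independently, because support so far rests on a single line. If the gain holds, make the assay bank from E8-adapted cells.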